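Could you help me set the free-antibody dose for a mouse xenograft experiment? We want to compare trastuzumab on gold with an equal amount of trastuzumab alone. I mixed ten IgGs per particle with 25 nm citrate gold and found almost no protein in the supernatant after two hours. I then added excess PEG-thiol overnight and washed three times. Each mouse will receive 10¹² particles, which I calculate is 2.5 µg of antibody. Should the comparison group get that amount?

Hold off, because your measurement precedes the step most likely to remove antibody. Extended exposure to excess thiol, with washing, can leave no detectable adsorbed IgG, however completely a subsaturating amount bound at first. You could end up comparing trastuzumab with plain PEGylated gold. The literature is inconsistent on this, so test your existing batch beside a tethered one.

1. Modify trastuzumab with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, using 2.5 linkers per IgG in HEPES-buffered saline at pH 8.6, overnight at 4 °C. The linker's sulfur end is what secures it.
2. Give it two hours with bare gold at 4 °C, then backfill and wash as before.
3. Count both batches by absorbance at 450 nm (ε ≈ 1.1 × 10⁹ M⁻¹ cm⁻¹).
4. Extract with DTT, then SDS at 95 °C for 15 minutes. Remove the gold and quantify on a fluorescently stained gel against native and PEGylated trastuzumab.
5. Set the matching dose to the measured antibody mass per particle multiplied by the particles injected.

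Budget for about half the tethered input surviving, or 1.2 µg per mouse, but dose from your measurement.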